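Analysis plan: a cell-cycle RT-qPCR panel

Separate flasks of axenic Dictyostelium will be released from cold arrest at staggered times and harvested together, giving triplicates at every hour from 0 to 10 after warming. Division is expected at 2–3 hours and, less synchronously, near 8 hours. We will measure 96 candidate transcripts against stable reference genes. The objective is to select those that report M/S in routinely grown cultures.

A panel chosen hastily from the first division could report G2 growth as M/S. Transcript peaks precede division, growth genes crest by 3 hours, and the initial cycle after cold arrest lacks much of the usual M/S program.

We will therefore target the approach to the second division. Transcripts will qualify if they peak in the 5–7-hour flasks and have significantly lower ΔCt there than at 3 hours. The 0–2-hour flasks will not enter this comparison. As these windows are provisional, we will verify the panel in unchilled cells staged by PCNA reporter.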